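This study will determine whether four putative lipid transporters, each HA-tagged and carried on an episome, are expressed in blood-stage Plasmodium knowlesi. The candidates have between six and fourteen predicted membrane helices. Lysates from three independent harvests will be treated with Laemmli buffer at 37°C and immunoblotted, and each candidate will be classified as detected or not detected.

Ordinarily, a blank lane beside positive transporters would count as failed expression. However, in this parasite a very hydrophobic protein can be missed at 37°C yet appear after room-temperature incubation, while others blot well. Although this reflects experience with one protein and no direct comparison, every missing hydrophobic candidate will be retested. DNase-treated lysate with protease inhibitors will receive an equal volume of 2X Laemmli buffer, stand for 45 minutes at room temperature and run beside an untagged control. A tag-specific band at either temperature, including below the predicted mass, will count as detected.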